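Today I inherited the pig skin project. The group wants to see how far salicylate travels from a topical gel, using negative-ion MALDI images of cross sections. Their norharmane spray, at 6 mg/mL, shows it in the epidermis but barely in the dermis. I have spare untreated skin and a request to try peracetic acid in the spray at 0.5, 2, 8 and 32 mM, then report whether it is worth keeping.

The jump from 2 to 8 mM passes right over where I would expect the benefit. With 10 mg/mL norharmane, salicylate responds best around 5 mM, hardly changes at 1 mM, and is already suppressed at 10 mM. Their series could make me discard a useful additive.

Our matrix is more dilute. Taking additive in mM as 0.5 × matrix in mg/mL gives 3 mM, but that scaling is untested, so I should cover both candidates. I'll spray 0, 2, 3, 4, 5 and 7 mM.

First I'll dry equal droplets of 1 mM salicylate on untreated dermis, three per condition. Glass won't do, because crystals grow differently there. I'll divide each mean at m/z 137.02 by the additive-free mean, then examine the same sections under polarized light. Good signal tends to accompany small, uniform crystals, so a coarse, patchy coat would suggest I've overshot.

I'll keep a level with an even coat and a gain beyond replicate scatter, taking the lower of any tie. Since we're measuring penetration, I must also check treated skin for smearing.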